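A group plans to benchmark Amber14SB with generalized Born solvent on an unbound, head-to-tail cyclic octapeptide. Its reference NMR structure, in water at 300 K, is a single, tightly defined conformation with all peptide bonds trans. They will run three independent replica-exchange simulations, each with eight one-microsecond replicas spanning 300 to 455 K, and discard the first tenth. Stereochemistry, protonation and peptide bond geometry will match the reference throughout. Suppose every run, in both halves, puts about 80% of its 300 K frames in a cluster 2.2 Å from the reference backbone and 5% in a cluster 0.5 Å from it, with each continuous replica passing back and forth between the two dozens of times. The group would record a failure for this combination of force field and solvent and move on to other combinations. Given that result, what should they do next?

A population ratio of 80 to 5 puts the reference-like cluster about 1.7 kcal/mol above the dominant one at 300 K. That is a modest energy error, but it gives the wrong main structure. Before assigning it to the model, I want to know whether the simulations could simply have become stuck.

Cyclic peptides can have slow backbone transitions, and replica exchange can disguise this when trapped replicas merely take turns at the lowest temperature. Here, however, each continuous replica crosses between the two clusters dozens of times. Three independent runs agree, as do their halves, so neither the starting structure nor the length of the discarded portion is a plausible explanation. The model finds the experimental conformation repeatedly and leaves it again.

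Heating to 455 K helps a ring cross barriers, but it could also let in cis peptide bonds that persist on cooling and spoil the sampling at 300 K. The stated geometry excludes that, and the matching stereochemistry and protonation confirm that they are simulating the right molecule. Hot replicas will favour more disordered shapes, but the exchange rule preserves the proper distribution at each temperature, and only the 300 K frames are being scored.

Is the reference a fair target? It describes the free peptide in water at the same temperature, so no binding partner or crystal contact is holding it in shape. NMR structures can look tighter than the underlying ensemble, and a minor conformer might go unnoticed. Yet 2.2 Å is a substantial difference across only eight residues, and rescuing this model would require the experiment to have missed the majority conformation. Nothing given suggests that.

I am confident that the discrepancy belongs to the model. These runs cannot apportion it between Amber14SB and the generalized Born solvent, but the group is judging the combination, and longer runs would only refine an already stable ratio. They should record the failure for this peptide and move on to the other combinations.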